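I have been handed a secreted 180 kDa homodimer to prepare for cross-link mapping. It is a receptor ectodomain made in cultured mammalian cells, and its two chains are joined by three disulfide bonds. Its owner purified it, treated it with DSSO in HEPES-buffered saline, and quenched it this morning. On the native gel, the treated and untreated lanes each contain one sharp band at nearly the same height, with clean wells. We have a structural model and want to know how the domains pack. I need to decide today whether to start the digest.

Is there any reason to distrust this gel? Native gels can mislead when a complex depends on weak noncovalent contacts. After DSSO treatment, its parts may separate during the run although they were together in the tube. New subcomplex bands from such a sample would send me to a size-exclusion column before I threw anything away.

These chains, however, are held together by disulfides, and the buffer contains no reductant. Electrophoresis cannot pull them apart, and there is no smaller band to explain. I also see no sign of particles linked to one another. I will accept the gel and start today.

First, I will run treated and untreated protein on SDS gels with and without reductant. Without it, both should run as dimers, which says nothing about DSSO. With it, the control should collapse to 90 kDa monomer, so dimer persisting in the treated lane indicates chemical links between chains. Plenty of remaining monomer is acceptable, since it can carry the links between domains that we want.

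Second, I will cut the monomer and dimer bands from the reducing gel and keep them in separate tubes. Each will be reduced, alkylated, digested with trypsin, desalted and analyzed with the same instrument settings.

Third, I will assign the links. Anything found in the monomer lies within a chain. For a link identified only in the dimer, I will extract its ion intensity from both runs and call it interchain only if the monomer truly lacks the signal. Absence from a search list is too weak a test.

Finally, I will measure the links on our model, expecting most alpha carbon pairs to fall within roughly 26 Å. Outliers could reflect mobile domains, a wrong model or a second conformation. I will not rule out a contact merely because no link crosses it.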